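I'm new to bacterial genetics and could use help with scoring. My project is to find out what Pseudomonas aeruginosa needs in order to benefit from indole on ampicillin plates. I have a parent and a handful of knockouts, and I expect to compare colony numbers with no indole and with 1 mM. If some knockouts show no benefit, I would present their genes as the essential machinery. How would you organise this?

Hold those genes back until you have tried both less and more indole. P. aeruginosa knockouts of oprM or mexB (efflux) or ampC (β-lactamase) get no protection on ampicillin agar at one indole dose but are protected at another, though how completely is an open question.

Start with the parent and one negative knockout. Pick ampicillin doses that suppress them strongly and about equally, leaving colonies to count. Spot dilutions on LB agar at 0, 0.25, 1 and 2 mM indole, with and without ampicillin, and box each level separately. Go lower if indole itself hinders growth.

After 24 hours, divide each ampicillin count by its antibiotic-free partner. A fraction repeatedly above the no-indole value is protection, which the parent must show.

If the knockout now responds at 1 mM, match inhibition for the rest. If it responds only elsewhere, titrate all your negatives. If it never responds, add 0.05, 0.1 and 0.5 mM. Present a gene as required over that range only when protection remains absent and putting the gene back restores it.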